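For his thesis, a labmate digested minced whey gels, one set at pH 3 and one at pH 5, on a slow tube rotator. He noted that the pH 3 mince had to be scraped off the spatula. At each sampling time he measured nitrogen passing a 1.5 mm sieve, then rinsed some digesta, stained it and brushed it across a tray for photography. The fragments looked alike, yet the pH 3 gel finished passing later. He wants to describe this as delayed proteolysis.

The mince that had to be scraped off the spatula is the clue. Sticky pH 3 gel can travel through slow rotation in clumps that a sieve holds back, whereas pH 5 mince of the same fineness goes through. Rinsing and brushing pull those clumps apart, so his pictures understate the size that reached the mesh.

The essential change is to photograph the digesta before disturbing it.

1. Record the fresh mince both undiluted and dispersed, and prepare separate imaging and sieving tubes for each time.
2. Pour the imaging tube gently into a wide dish and photograph it at once, with no dilution, stain, rinse or brush. Tilt the dish to see which pieces move together.
3. Turn off watershed splitting and treat each clump as one object. Calculate d = 2√(area/π), and report the share of total area in objects over 1.5 mm.
4. Dilute and disperse that material, then photograph it again. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. The pH 5 gel gauges accidental overlap.
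5. Sieve the other tube and photograph the residue before rinsing. Use the same minimal rinse throughout, and test whether extra rinsing raises passage.
6. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, since evaporation inflates the result.
7. Follow free amino groups and pH. A gel set at higher pH can raise the digest pH and suppress pepsin, so better passage need not mean more hydrolysis.

If the residue disperses into fragments below 1.5 mm, the late passage may reflect clumps separating. He should tie that conclusion to his rotator, because more forceful mixing may remove the delay. The clumping explanation rests mainly on visual observation, and paired imaging is untested, so he should pilot it with replicates.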